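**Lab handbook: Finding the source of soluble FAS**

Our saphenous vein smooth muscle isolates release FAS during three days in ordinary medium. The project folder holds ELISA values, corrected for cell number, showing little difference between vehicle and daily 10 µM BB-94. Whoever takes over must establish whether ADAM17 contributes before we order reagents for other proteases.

Days of constitutive shedding can withstand daily BB-94 while still depending on ADAM17.

1. Establish two independent lentiviral ADAM17 knockdowns, because stable depletion decides this question.
2. Blot before and after the 72-hour collection, since depletion must last.
3. Calculate 1 − (knockdown ÷ non-targeting control) from FAS released per cell. Reduction with both keeps ADAM17. Only strong depletion with a meaningful reduction statistically excluded dismisses it.
4. Overexpress TIMP-1, TIMP-2 and TIMP-3 separately, checking apoptosis, because inhibition by TIMP-3 alone supports ADAM17.
5. Repeat BB-94 alongside, since evidence for this mismatch is narrow.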